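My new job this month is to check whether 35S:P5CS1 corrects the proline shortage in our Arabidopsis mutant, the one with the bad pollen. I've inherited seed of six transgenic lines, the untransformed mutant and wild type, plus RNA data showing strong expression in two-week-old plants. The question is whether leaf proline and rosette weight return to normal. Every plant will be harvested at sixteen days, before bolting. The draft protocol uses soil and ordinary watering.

A leaf proline reading reflects synthesis, breakdown and transport up to the time of harvest. What matters to me, then, is whether the transgene is working during those first sixteen days.

I know that 35S-driven P5CS can lose expression as plants come into flower, with proline dropping back to the mutant level. If I were testing pollen rescue, strong early expression wouldn't reassure me. I would give 100 mM NaCl twice a week once flowering began and verify that floral proline recovered.

These plants will all be cut before they bolt, however, and the RNA data come from almost the same age. A decline at flowering cannot affect my samples. Adding salt would only disturb proline metabolism and growth, the two things I am measuring.

I'll follow the draft as written. I will randomize pots, water them evenly, harvest at one time of day, weigh the rosettes and assay free proline in independent replicates. Each line gets compared with the untransformed mutant and wild type, and my conclusion will cover young rosettes only.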